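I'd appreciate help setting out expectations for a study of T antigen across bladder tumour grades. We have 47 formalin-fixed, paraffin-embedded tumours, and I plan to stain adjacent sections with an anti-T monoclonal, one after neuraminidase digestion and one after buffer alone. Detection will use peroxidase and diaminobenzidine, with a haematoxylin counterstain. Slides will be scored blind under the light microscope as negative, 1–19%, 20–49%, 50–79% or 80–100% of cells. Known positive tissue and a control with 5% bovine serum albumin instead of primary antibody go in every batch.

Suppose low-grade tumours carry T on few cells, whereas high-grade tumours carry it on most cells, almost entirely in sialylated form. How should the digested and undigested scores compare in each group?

I start with what the antibody sees. Anti-T recognises exposed Galβ1-3GalNAc, which sialic acid masks. The buffer section therefore shows free T, while the digested section shows free T plus whatever neuraminidase uncovers. These O-glycans are protein-bound and generally survive paraffin processing.

Could scoring by eye blur the comparison? A reader might move a borderline tumour by one category, but the expected contrast in high-grade tumours, from few cells to most, spans two or more. That is too large for ordinary reader disagreement to erase, although I would not interpret a single-category shift in a low-grade tumour.

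I also wonder about incomplete digestion, which would shrink the difference. Sialyl-T is a good substrate for broad-specificity neuraminidases, so this is unlikely to dominate, and positive tissue containing sialyl-T would reveal a failed batch.

I expect low-grade tumours to score negative or 1–19% on both sections, with little increase after digestion. High-grade tumours should score negative or 1–19% undigested, rising to 50–79% or 80–100% after digestion. The grades may thus look alike without enzyme and separate clearly with it, with the increase reflecting sialylated T.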